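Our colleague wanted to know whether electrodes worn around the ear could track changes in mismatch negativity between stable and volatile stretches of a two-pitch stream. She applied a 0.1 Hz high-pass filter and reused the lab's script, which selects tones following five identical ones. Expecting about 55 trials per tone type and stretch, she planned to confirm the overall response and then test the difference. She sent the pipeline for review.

Lower the minimum to two identical predecessors throughout, taking each run's third tone as the standard. Fifty-five trials can establish the overall response, but the difference between stretches is smaller and about twice as noisy. With drift left in, your first test could pass convincingly while your second misses a real effect. Relabelling should roughly double the trials and reduce error by around 30%.

Keep five as a prespecified sensitivity analysis and compare estimates and confidence intervals, since this advice rests on one scalp paradigm and may transfer imperfectly to ear electrodes.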